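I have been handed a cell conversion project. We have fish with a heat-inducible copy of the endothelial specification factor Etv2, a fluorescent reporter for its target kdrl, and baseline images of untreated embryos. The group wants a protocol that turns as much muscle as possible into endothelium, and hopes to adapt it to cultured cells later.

First I must check how long this factor normally stays on, because that sets my starting schedule. Etv2 rises at specification and then declines, so I will begin with one pulse. My instinct would be to keep topping it up, but that can eliminate even a direct target's reporter. I expect strong ectopic signal from one shock and virtually none from four given 12 hours apart.

Second, I need the age at which muscle can respond. I will give separate groups a single 30-minute shock at 38.5°C at different ages, expecting a window around 22 to 30 hours.

Third, I will time factor clearance and reporter onset. The protein should fade at around 8 hours, as fluorescence appears. The transcript lasts much longer, making twice-daily shocks close to continuous exposure.

Fourth, I will set one, two and four pulses side by side, starting at 24 hours and imaging at 72. Siblings without the inducible transgene will get identical heating. Human cells can convert with ETV2 on for days, so our cultures also need continuous arms, with and without withdrawal, stained for early and mature markers. Whether withdrawal helps depends on the starting cell type.

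Fifth, I will record edema and native vessel signal. If normal vessels dim, I should suspect toxicity or lost identity. Following individual cells, staining for apoptosis and reimaging later will help me tell death from slow differentiation.

Last, I will require lineage labeling and perfusion before claiming conversion. Only a few percent of fibers are likely to join functional vessels, and they need VEGF signaling. Fading cells may be dying or reverting, so I will not automatically induce again.

The case against repetition rests on qualitative evidence for one ubiquitously expressed factor at one interval. My own comparison will decide the protocol.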